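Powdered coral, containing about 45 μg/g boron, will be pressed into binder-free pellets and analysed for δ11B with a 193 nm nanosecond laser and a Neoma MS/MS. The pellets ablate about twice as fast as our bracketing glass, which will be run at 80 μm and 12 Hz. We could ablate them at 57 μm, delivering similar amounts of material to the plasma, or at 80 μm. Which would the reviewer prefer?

Each option makes the sample resemble the standard in one respect while differing in another. Calibration works when the property that governs the bias is held equal, and equalising some other property can cost data quality for no return. Which property governs has to be learned for each instrument.

Your first option assumes that it is the mass reaching the plasma. That approach helped on older spectrometers, where larger sample beams lowered δ11B. On the Neoma MS/MS, however, a sample beam wider than the standard's raises δ11B, and bias is smallest at equal diameters even for a pellet ablating twice as fast as glass. The reason is unsettled. A 57 μm spot would probably show no resolvable bias, but it would discard about half your signal and worsen precision.

I recommend 80 μm for both, matching beam size and letting the ablated mass differ. Use 4.5 J/cm², 12 Hz and the same ablation mode throughout. Include a pressed carbonate of accepted δ11B, which should agree within combined uncertainty. Should a later batch need a wider beam, widen the glass beam with it, keeping them within 10 μm, and recheck accuracy.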